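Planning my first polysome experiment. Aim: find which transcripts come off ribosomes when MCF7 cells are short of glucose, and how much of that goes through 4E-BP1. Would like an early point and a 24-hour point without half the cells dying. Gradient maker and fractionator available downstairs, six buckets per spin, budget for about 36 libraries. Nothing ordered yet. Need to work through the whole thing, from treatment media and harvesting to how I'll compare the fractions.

I'd sequence total and heavy-polysome RNA from control and 4E-BP1 knockout cells under fed, early and 24-hour conditions. Three replicates makes 36 libraries, with one six-bucket spin per replicate.

1. Make and validate a CRISPR knockout pool. siRNA is quicker but less complete. Check 4E-BP2, which can compensate.
2. Pilot 0, 0.5, 1 and 2.5 mM glucose against 10 mM in pyruvate-free DMEM with 10% dialysed FBS, at 2 and 24 hours. Choose a dose that reduces 4E-BP1 phosphorylation with over 85% viability. Monitor glucose depletion and phospho-eIF2α. If survival is poor, raise the glucose rather than substituting galactose, which may sustain enough respiration to keep mTORC1 on and 4E-BP1 phosphorylated.
3. Harvest one or two 15 cm dishes per condition at 70% confluence. Add 100 µg/ml cycloheximide for five minutes without refeeding, then scrape cold.
4. Lyse in 20 mM Tris pH 7.5, 100 mM KCl, 5 mM magnesium chloride and 1% Triton, with DTT, cycloheximide and RNase inhibitor. Clear and save 10% as input.
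5. Load equal A260 on 10 to 50% sucrose and spin for two hours at 36,000 rpm and 4°C in an SW41. Practise first with Torin1-treated and untreated cells.
6. Pool fractions with more than three ribosomes, extract with TRIzol LS and sequence poly(A) libraries to about 25 million reads.
7. Use anota2seq to separate translation from abundance changes, and a genotype by treatment by fraction interaction in DESeq2 to test 4E-BP1 dependence.

Freeze some of every fraction before pooling, so you can confirm shifts by qPCR.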